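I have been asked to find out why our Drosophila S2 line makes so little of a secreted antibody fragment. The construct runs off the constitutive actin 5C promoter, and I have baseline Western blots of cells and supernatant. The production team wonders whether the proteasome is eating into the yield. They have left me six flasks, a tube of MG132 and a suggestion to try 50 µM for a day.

Normally I would treat and look for stronger bands, but that assumes the transcript holds steady. Even with a constitutive promoter, long, strong MG132 treatment can deplete mRNA and lower protein severalfold in cells and medium. The evidence is thin and may not extend to flies, so I will check. I will pilot 1–10 µM for 2–8 hours and run RT-qPCR on DNase-treated RNA alongside every blot. I want the mildest condition that accumulates polyubiquitin while preserving viability and transcript. If mRNA and protein both fall, I will need a short chase to judge degradation.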